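## Milled lipoic acid complexes can be short of drug

Ball-milling equimolar lipoic acid and hydroxypropyl-β-cyclodextrin at 30 Hz for 10 to 20 minutes can leave the powder short of drug, even with the jar held at 20 °C. The shortfall is roughly a third, though its exact size is uncertain. Weighing the powder by nominal loading then underdoses your experiments.

Routine solid-state characterization misses the shortfall. The powder loses its melting peak, diffracts only weakly and shows a shifted carbonyl band, much like a successful complex.

One possible explanation is degradation from heat and stress at ball impacts. Alternatively, intact drug may stay on the jar and balls, since lipoic acid milled alone sticks to the walls. Neither cause is established.

## Spray-dry, then assay

Spray-drying preserves essentially all the drug and gives an amorphous, rapidly dissolving powder, although it flows very poorly.

1. For each gram of solids, dissolve 0.87 g of cyclodextrin in 50 mL of water, then add 0.13 g of lipoic acid and dissolve at 40 °C.
2. Spray-dry with a 120 °C inlet and a feed of about 4.4 mL/min, aiming for a 54 °C outlet.
3. Dissolve several portions in 1:1 methanol and water, and assay by HPLC on a C8 column at 215 nm. Compare with nominal loading, and troubleshoot readings well above 100%.
4. Store the powder in the dark, because the complex remains light-sensitive.

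Freeze-drying also shows no apparent loss, but it is the second choice. Its powder is very bulky, degrades more under light and can assay implausibly high.

## If you want to keep milling

Mill a weighed batch and weigh the collected powder. Assay several fully dissolved portions, a thorough methanol rinse of the jar and balls, and a small unmilled mixture dissolved whole. If that control is not near 100%, fix the assay. If the powder is uniformly near 100%, keep milling. Otherwise, total the drug in all the powder and rinse. If this matches the input, the drug is intact, so homogenize and dose by measured content. If much is missing, degradation is likely, so spray-dry.

## Choosing a route for your compound

The shortfall is known for this drug and cyclodextrin at one mill setting and 1 g scale, so it is not a general correction factor. Whether it extends to other drugs, other cyclodextrins or gentler milling is not established.

Powder diffraction remains the right tool for detecting residual crystals, which calorimetry can miss. For lipoic acid, spray-dry. For another compound, assay the milled powder shortly before dosing, and keep milling and weighing by nominal loading if it is uniformly near 100%.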